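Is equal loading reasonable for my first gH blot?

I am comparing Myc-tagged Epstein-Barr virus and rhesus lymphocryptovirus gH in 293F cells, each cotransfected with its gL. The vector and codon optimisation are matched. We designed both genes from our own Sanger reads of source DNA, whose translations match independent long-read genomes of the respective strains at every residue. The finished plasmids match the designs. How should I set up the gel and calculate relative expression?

Yes, start with equal total protein. Close homologues can mislead you when a synthetic gene inherits a mistake from an unconfirmed database entry. The original RefSeq rhesus gH does this through a probable in-frame assembly error near residue 614, which removes a cysteine and badly impairs expression despite high overall identity. Your designs, however, come from source DNA and agree with independent genomes at every residue. That cause is excluded, so use the plasmids you have.

1. Transfect both gH constructs in parallel, keeping cell density, DNA amount and the ratio of gH to gL plasmid constant. Include an empty vector control.
2. Harvest at the same time, lyse in the same buffer with protease inhibitors, and measure protein concentration with a compatible assay.
3. Prepare both samples identically in reducing sample buffer. A reasonable starting series is 20, 10, 5 and 2.5 micrograms of each lysate on one gel. The volume to load is the desired mass divided by the concentration of the prepared sample.
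4. Transfer, stain the membrane for total protein, and image that stain before blocking.
5. Probe with anti-Myc so that both proteins are detected through the same epitope. Capture an exposure without saturated bands.
6. Subtract local background and select lanes in which signal rises in proportion to loading. Divide each gH signal by the total protein signal for its lane.
7. Divide the normalised rhesus value by the normalised Epstein-Barr virus value. Repeat with independent transfections, and report the ratio with its spread.

The ratio need not be one. If the gap is large, make the ordinary checks of transfection efficiency, gL expression and material lost to the insoluble pellet. If those are comparable and the gap is reproducible, report it as a difference in expression between the two constructs under your conditions. You can then adjust loading if a later experiment needs matched bands.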